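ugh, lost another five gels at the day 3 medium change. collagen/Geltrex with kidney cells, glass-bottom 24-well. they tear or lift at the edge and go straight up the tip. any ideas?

That's a rotten way to lose three days. Most likely the gels are barely gripping the glass, and suction finishes them off.

For the surviving gels, skip the vacuum and change half the medium with a P200. Tilt the plate, keep the tip against the wall just under the surface, and run warm medium slowly down the side. Cold medium can soften Geltrex.

For the next plate, coat the glass with 0.1 mg/mL poly-D-lysine for an hour, rinse and dry. For a stronger grip, follow with 0.1% glutaraldehyde for 20 to 30 minutes in a fume hood, then wash thoroughly and soak overnight in sterile PBS, as residue is toxic. Give gels 45 to 60 minutes at 37°C before adding medium.

Look at the edges before you feed. If they have already pulled inward, the cells are contracting the gel, so halve the seeding density or raise final collagen to about 2 mg/mL. A cell-free well helps here: if it stays put, suspect contraction, and if it is mushy, check final collagen concentration and pH (7.2 to 7.4). With dilute collagen (around 1 mg/mL before mixing), a blend that is half or more Geltrex can be softer than either gel alone, because each dilutes the other. If that is your recipe, try stronger collagen or 25% Geltrex.

If they still lift, cast in Transwell inserts and feed from below. Meanwhile, pipette spent medium into a sterile dish so an escaped gel can be rescued for staining.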